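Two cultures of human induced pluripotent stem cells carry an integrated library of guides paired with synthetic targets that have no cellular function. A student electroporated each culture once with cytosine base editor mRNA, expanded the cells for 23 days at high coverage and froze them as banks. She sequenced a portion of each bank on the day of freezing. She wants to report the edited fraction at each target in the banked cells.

**1. What calculation would most people try first, and does it work?**

They would divide edited reads by total reads at each target cytosine in the day 23 sample. It works here, because that sample directly represents the cells she wants to describe.

**2. When can a harvest this late mislead, and is this such a case?**

It can understate guide efficiency when a dividing population keeps producing the editor. Cells with little activity may have a lasting growth advantage, lowering editing and replicate agreement from about the third week. The remedy there is to verify a plateau, usually sought at days 10–17, and combine its reads. Her editor came from a single dose of mRNA, and both message and protein disappear within days. There was no continuing editor expression to select against during expansion, so that schedule does not apply.

**3. How should she finish?**

She should keep targets with at least 100 reads in both banks, calculate their edited fractions and check agreement between cultures. She can then report each bank's day 23 values as planned.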